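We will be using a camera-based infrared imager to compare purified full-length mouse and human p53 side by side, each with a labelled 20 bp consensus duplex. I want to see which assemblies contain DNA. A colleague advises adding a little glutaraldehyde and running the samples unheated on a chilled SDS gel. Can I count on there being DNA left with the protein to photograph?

Yes. Both proteins retain short duplexes under those conditions, with label at the tetramer and its multiples, despite glutaraldehyde's low reactivity with duplex DNA. Using a camera does not change that. Left unfixed and boiled in SDS as usual, the complexes would fall apart and release the probe.

Once binding is complete, fix for 20 minutes at 25°C in about 0.025% fresh glutaraldehyde. Match the time in SDS across samples, leave out the heating, and run at 4°C. Photograph the dye, then stain the protein and overlay the pictures.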